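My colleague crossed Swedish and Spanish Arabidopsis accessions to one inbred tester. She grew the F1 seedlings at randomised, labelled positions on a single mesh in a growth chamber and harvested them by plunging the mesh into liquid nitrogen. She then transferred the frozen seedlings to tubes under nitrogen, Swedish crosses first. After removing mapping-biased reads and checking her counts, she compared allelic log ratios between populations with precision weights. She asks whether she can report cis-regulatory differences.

She can. Collection order matters when living tissue is sampled at different moments, because two alleles may respond differently to changing light, temperature or time of day. Groups harvested consecutively are then confounded. Here, every seedling froze in the same plunge, so expression had stopped before the tubes were filled. Growing positions were also randomised. There is no need for an order term or another harvest. She should proceed with her comparison and report well-supported differences as evidence of cis-regulatory divergence in seedlings under those chamber conditions.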